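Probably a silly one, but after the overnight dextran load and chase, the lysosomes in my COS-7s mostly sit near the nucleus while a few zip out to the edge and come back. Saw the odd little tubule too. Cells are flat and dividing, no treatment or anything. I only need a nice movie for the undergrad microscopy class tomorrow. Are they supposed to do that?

Yes, that's just what healthy COS-7 lysosomes do. Most gather near the microtubule organizing center beside the nucleus, while a few are carried outward by kinesins and back by dynein. The occasional tubule is normal too, as motors pull on the membrane and lysosomes re-form after fusion.

For the movie, pick a flat cell, keep it at 37°C and focus on the thin edge. Take one or two frames per second for two minutes with the light low, then play it at 15 to 20 frames per second. Try to catch a tubule, as the students will enjoy it.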